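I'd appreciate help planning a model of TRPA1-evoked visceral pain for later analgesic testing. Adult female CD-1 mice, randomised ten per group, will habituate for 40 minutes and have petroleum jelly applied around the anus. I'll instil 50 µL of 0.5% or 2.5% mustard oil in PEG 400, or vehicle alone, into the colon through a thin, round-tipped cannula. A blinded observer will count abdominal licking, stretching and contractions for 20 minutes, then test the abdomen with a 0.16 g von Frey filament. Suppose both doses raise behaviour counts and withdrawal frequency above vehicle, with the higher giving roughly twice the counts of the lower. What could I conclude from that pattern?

You could conclude that mustard oil produces dose-related visceral pain behaviour and referred mechanical hypersensitivity, but not that both doses act through TRPA1.

The difficulty is concentration. Your solutions are roughly 50 and 250 mM, whereas TRPA1 responds to micromolar mustard oil. Even allowing for dilution and limited penetration, the mucosa receives a large dose of a reactive electrophile. At 2.5%, it is likely to damage epithelium within your observation period, releasing ATP and other mediators that excite nociceptors independently of TRPA1. The doubled count could therefore reflect an added injury mechanism, which the vehicle group cannot distinguish from stronger channel activation. In later testing, a good TRPA1 antagonist could then look weak.

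I would take 0.5% as the candidate dose, since it already separates from vehicle. First test both doses with a selective TRPA1 antagonist or in knockout mice, and examine colon histology straight after the assay. Adopt the concentration whose response is largely abolished while the mucosa stays intact.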